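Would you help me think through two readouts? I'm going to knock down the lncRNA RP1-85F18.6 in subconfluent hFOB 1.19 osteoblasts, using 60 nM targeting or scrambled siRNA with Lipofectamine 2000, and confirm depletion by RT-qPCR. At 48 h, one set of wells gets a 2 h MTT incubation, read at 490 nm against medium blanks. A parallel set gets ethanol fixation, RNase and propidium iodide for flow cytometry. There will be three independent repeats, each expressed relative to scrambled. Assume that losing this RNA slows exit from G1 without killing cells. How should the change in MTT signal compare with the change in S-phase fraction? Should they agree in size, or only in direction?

The key detail is that these assays treat time differently. MTT roughly tracks the viable cell mass accumulated over the whole 48 h, including what you seeded. Propidium iodide gives the proportion of cells in S phase at harvest. Knockdown takes perhaps a day to develop, and cells already past G1 then go on to divide on schedule, so S phase starts emptying before cell number falls behind.

As a rough illustration, take a 36 h cycle with 12 h in S phase. If G1 lengthens by 12 h, the S fraction heads from about 33% towards 25%, a relative drop of a quarter. Even if the slower growth applied throughout the final 24 h, cells would multiply about 1.41-fold instead of 1.59-fold, leaving MTT only about 11% below scrambled. The lag before divisions are lost would shrink that gap, as would continued growth of the cells waiting in G1, which still reduce MTT.

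Lipofectamine and 60 nM siRNA can themselves stress cells, but your scrambled wells receive the same lipid and RNA load, so that effect is built into the reference. It would have to be severe enough to nearly stop the controls cycling to obscure this comparison, which is unlikely with a routine transfection of subconfluent cells.

Expect agreement in direction, with no reason for the sizes to match. Both readouts should fall, the G1 fraction should rise, and sub-G1 events should stay at the control level. At 48 h, the relative fall in S fraction will probably exceed the fall in MTT, so a modest MTT change beside a clear loss of S phase is just what slower G1 exit without death predicts.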